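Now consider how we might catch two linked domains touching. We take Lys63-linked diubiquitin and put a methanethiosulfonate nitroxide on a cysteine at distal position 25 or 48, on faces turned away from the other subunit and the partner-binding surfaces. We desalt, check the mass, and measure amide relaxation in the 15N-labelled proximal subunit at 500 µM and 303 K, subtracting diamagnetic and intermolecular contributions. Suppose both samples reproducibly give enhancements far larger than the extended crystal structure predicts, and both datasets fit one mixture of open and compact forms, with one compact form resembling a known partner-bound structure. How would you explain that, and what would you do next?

Paramagnetic enhancement falls with the sixth power of distance, so even occasional close approaches can give signals far above those predicted for an extended structure. The question is whether those approaches belong to native diubiquitin.

The cysteine or its somewhat hydrophobic label could create a contact or disturb an existing one. To explain the result, however, labels at two separate sites, both facing away from the interfaces, would have to promote mutually consistent compact forms, one of which happens to resemble a partner-bound structure. That is unlikely. Replacing Lys48 removes a charge and could shift populations modestly, but would not explain the agreement with position 25.

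Collisions between molecules also deserve consideration at 500 µM, since ubiquitin self-associates weakly. That contribution has been measured and subtracted, and only a large error in the correction could account for enhancements far above prediction.

The remaining uncertainty concerns the fit. Population and distance trade against each other, and the nitroxide is flexible, so a rare close contact can resemble a more common, looser one. This limits the precision of the populations and geometries, but does not remove the need for compact forms.

The best explanation is that free Lys63-linked diubiquitin exchanges between open and compact conformations, with the crystal capturing one open member. It apparently visits a binding-like arrangement before the partner arrives, which is consistent with conformational selection, although equilibrium data cannot establish the binding pathway.

The next step is to mutate a residue in the predicted compact interface, away from the partner-binding surface. The enhancements assigned to that form should fall, and affinity for its partner should weaken, while a partner that binds the open form should be little affected or favoured. Binding kinetics would then test the pathway, and scattering from untagged protein would independently constrain the populations.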